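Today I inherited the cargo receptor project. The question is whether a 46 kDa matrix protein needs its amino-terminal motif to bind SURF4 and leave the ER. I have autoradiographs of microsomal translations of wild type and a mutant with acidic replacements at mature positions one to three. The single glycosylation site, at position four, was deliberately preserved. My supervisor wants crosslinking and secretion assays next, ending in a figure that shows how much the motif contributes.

Comparing these two constructs isolates the motif only if nothing else changed. Yet acidic residues in that gap can prevent glycosylation with the sequon intact and cleavage normal. Nor can I assume that the receptor keeps wild type bare, because co-translational binding is compatible with glycosylation right beside it. I might be comparing proteins that differ in both motif and sugar.

Support for this effect comes from limited in vitro work, and findings elsewhere are mixed. Some acidic mutants keep their glycan, so I must test ours.

1. I will change the acceptor asparagine to glutamine alone, together with the acidic mutation, and together with a cleavage-blocking mutation.

2. I will translate these and the original pair with membranes, then compare samples with and without proteinase K. I will read the protected bands, because untranslocated precursor can follow membranes into an immunoprecipitate. At 0.11 kDa per residue, a retained signal peptide can mimic a glycan.

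3. I will run everything side by side until the 26 kDa marker leaves the gel.

4. A mutant level with the glutamine standard and the double mutant, 2–3 kDa below wild type, is cleaved but unglycosylated. One above its double mutant carries sugar. If those two standards disagree, the uncleaved construct will help me separate failed cleavage from a charge effect on mobility.

5. I will confirm with Endo H, which should lower wild type and leave an unglycosylated mutant in place.

If the glycan is missing, I must first show that the glutamine standard still binds and is secreted. The figure should then compare that standard with the double mutant, so that only the motif differs. This matters because removing a nearby glycosylation site can itself strengthen crosslinking. A photocrosslinker placed at the acceptor position would also remove the glycan. Finally, I will digest the cell samples with PNGase F, since cells may behave differently from microsomes.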